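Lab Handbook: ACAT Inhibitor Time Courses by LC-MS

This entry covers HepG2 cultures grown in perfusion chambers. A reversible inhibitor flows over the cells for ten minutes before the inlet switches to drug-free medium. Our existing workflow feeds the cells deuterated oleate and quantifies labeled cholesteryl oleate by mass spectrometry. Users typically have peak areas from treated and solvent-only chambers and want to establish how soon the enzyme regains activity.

1. Reserve live-cell labeling for questions about flux. Even brief inhibition lets cholesterol gather around ACAT, inflating esterification once the drug leaves. Neither perfusion nor a different detector prevents this.
2. Harvest treated and solvent chambers before the switch and at matched times afterward. Lyse in buffer containing 2.5% CHAPS and 1 M KCl to free the enzyme from its membrane.
3. Combine 10 µL lysate with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and chill for five minutes. This matters most, because excess cholesterol swamps differences in local supply.
4. React with about 10 nmol albumin-bound, isotope-labeled oleoyl-CoA for ten minutes at 37°C. The label distinguishes new ester from stored ester.
5. Extract with chloroform:methanol (2:1) and quantify against an internal standard to correct for losses. Report pmol per minute per mg protein relative to matched solvent chambers.
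6. Verify linearity with time and protein, since this adapts a radioactive assay.
7. Require dose-dependent inhibition in samples taken before the switch. K-604 inhibition withstands solubilization, but other compounds might dissociate on dilution.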